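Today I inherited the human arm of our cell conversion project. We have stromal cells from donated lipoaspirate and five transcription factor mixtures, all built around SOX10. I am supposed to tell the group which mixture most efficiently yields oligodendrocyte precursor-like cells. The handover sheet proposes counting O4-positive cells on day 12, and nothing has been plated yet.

I doubt that count would measure conversion. In rat adipose cells, Sox10 alone produces O4 and proliferation, and real converts need three to four weeks. Myelin-associated glycoprotein (MAG) marks them early, whereas MBP, MOG, CNPase and O1 are there beforehand.

Human cells may differ, so I will run vector-only and SOX10-only wells, rejecting markers widespread in either, and sample at four weeks, six weeks and later. If MAG passes, I will rank by small, branched, MAG-positive cells as a percentage of intact nuclei.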